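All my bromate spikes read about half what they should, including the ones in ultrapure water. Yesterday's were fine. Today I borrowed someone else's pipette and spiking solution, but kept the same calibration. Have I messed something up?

Probably nothing serious. Low recovery in ultrapure water rules out the sample matrix, so the borrowed solution or pipette is the likely cause. First rerun a standard that read correctly yesterday. If it still does, your calibration is fine, and you can work through these:

1. The spiking solution may be weaker than you assumed. Check its concentration, units and date, and ask the owner whether it is a diluted working solution. Bromate is stable, so a different concentration is likelier than decay.
2. The pipette may be delivering too little because of a misread setting, poorly fitting tip or leaking seal. Weigh a few deliveries of water at the same setting, expecting 100 mg per 100 µL. If they are light, try the correct tips or another pipette.
3. The volumes may have changed, so check the spike calculation and the final volume you made up to.

To settle it, spike ultrapure water with each solution using a pipette that passes the weighing test. If only the borrowed solution reads low, replace it.

If yesterday's standard also reads half, look at the instrument instead, starting with the injection volume, air in the sample line and peak integration.

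Once you have found the cause, remake the spikes rather than doubling the results. Your unspiked samples should be fine if the check standard passes.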